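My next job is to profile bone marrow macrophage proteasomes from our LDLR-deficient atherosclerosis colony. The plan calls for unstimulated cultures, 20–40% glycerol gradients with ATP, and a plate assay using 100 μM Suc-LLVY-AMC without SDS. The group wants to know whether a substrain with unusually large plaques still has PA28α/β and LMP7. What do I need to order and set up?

Antibodies and knockout marrow come first, since an ordinary activity profile won't tell me that either protein is there.

I'm tempted to trust cleavage because PA28 stimulates purified cores so strongly. On these gradients, though, macrophages that have never had PA28α/β cleave the substrate almost normally. Perhaps 19S-capped particles supply most of the signal, or perhaps spinning and dilution strip away the activation in wild type. Both are guesses, and I can proceed without choosing.

LMP7 loss does reduce cleavage under these conditions, with similar amounts of cores, PA28, 19S and PA28-capped complexes. But the effect isn't consistent from lab to lab. Whole macrophage lysates on an LDLR-deficient background can look normal, and purified knockout 20S can be much more active. Nobody knows why, so with our background I especially want my own controls.

First, I'll grow wild-type, PA28α/β-knockout and LMP7-knockout macrophages beside the parental colony and substrain, matching backgrounds as closely as I can.

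Second, I'll blot every lysate for both PA28 and LMP7. This is the step that answers the group's question, although it says nothing about docking.

Third, I'll put equal protein from the blot-confirmed controls through our exact gradient and assay, then repeat with independent cultures to see how much they scatter.

Fourth, I'll examine core abundance and assembly on native gels, probing α4 for cores, Rpt6 for 19S, and PA28β. I'll trust a gel if free PA28 resolves from the PA28 traveling with α4. Hybrids of 19S-20S-PA28 should sit close to 19S-20S, and any PA28β band that persists in the PA28 knockout is nonspecific.

Then I'll make two separate calls. If a knockout's cleavage falls within the wild-type spread, I'll score that protein from the blot. If it is consistently higher or lower, I'll screen by activity and still confirm by blot before reporting.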